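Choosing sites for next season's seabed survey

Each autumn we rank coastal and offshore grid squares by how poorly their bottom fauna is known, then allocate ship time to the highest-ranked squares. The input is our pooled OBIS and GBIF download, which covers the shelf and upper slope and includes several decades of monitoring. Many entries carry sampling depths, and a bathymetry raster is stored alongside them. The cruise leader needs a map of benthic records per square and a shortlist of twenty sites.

The usual preparation deletes records deeper than the raster, which can make well-sampled squares look neglected. About half of the records with depths may vanish, mainly from the shelf, leaving a set that is only around 5% benthic.

1. Exclude records reported below 500 m but positioned on the shallow side of that contour. Log this loss separately, because it reflects gross conflicts and is typically tiny.
2. Zone and mark depthless records by position, because they still show coverage.
3. Subtract seafloor depth from sampling depth, both positive downward. Using reported depth accuracy as tolerance t, call differences within ±t benthic and those below −t planktonic. Hold back and count those above t, because disagreement does not prove error.
4. Map held records and known bottom-dwelling taxa beside the benthic counts. A square full of held records may need its metadata reviewed before it needs a ship.
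5. Repeat the ranking with several tolerances, and favour gaps that persist. Other groups' results vary, so measure our own loss before allocating days.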